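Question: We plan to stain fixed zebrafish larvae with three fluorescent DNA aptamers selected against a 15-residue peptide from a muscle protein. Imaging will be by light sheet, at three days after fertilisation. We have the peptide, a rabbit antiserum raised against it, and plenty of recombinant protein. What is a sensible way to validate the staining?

Best answer: You have two kinds of binder, made by different routes, and a target long enough to seat both. Whenever that is so, one may fail to exclude the other even though both are specific. A linear epitope can be just seven residues, so your rabbit may have ignored half the peptide. I can't say that it has, but a simple serum block could make a sound aptamer look off-target.

If you try blocking, treat persistent staining as unresolved. Put the antibodies on protein A beads, load half with 3 µM peptide, wash, and offer both halves 1 µM aptamer. Wash, elute and compare by qPCR. Higher recovery with peptide suggests a separate epitope, provided a blocked aptamer stays near background. For the larvae, start with 250 nM aptamer pre-incubated with 12.5 µM recombinant protein, leaving both in during staining. A specific signal should fade, while that of an aptamer against an unrelated protein should hold.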